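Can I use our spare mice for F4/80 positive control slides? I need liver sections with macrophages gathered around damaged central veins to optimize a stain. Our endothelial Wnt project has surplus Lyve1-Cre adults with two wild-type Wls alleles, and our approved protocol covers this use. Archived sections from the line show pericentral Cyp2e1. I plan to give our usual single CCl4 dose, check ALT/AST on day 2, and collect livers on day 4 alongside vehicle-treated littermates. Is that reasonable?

**Best answer:** Yes, go ahead. The mice to avoid for this job are those that have lost endothelial Wls before dosing. They can show no detectable injury or macrophage infiltrate after one CCl4 dose, even though some hepatocytes still stain for Cyp2e1. Yours have two wild-type Wls alleles, so Cre has nothing to excise there and endothelial Wnt secretion is intact. Expect ordinary pericentral necrosis, raised ALT/AST on day 2, and perivenous F4/80-positive cells on day 4. The vehicle sections will show you the resident macrophage pattern for comparison.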